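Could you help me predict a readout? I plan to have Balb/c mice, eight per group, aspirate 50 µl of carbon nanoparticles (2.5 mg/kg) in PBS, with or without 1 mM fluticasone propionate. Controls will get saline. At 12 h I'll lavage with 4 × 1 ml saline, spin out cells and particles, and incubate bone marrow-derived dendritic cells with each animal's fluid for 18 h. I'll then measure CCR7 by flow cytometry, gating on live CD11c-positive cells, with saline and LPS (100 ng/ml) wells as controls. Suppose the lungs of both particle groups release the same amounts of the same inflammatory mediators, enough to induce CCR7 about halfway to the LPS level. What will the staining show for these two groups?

With identical mediators in the fluid, you would expect both particle groups to give the same CCR7 staining, about halfway between the saline and LPS wells.

However, the lavage can also recover fluticasone, which acts directly on dendritic cells to restrain maturation, including CCR7 induction. Each treated mouse receives 50 nmol, or about 25 µg. If all of that came back in 4 ml, it would be roughly 12 µM, whereas the drug works at around a nanomolar or below. Only about 0.01% of the dose therefore needs to reach the supernatant, or 0.1% if you dilute the fluid tenfold in culture.

Twelve hours of clearance and a spin are unlikely to remove that much. Fluticasone propionate is so poorly soluble that 1 mM in PBS is mostly a suspension, which dissolves slowly and lingers in the lung. Centrifugation will remove crystals and particle-bound drug, but dissolved and protein-bound drug will stay with your dendritic cells for 18 h.

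So expect intermediate CCR7 with particles alone and lower CCR7 with particles plus fluticasone, possibly near the saline level, even though the lungs released the same mediators. That difference would look misleadingly like reduced lung inflammation. To separate the two, block the glucocorticoid receptor with mifepristone in parallel cultures from both groups, test whether fluid from fluticasone-only mice suppresses the response to particle-only fluid, and measure the mediators directly.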